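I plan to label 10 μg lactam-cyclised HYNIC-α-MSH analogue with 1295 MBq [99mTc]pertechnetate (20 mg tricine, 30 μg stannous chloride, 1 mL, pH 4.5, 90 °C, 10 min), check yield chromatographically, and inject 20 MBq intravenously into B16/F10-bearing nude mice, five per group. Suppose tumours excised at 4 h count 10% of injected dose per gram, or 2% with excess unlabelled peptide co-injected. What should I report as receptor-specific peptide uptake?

HYNIC holds reduced technetium, with tricine filling the remaining coordination sites, and the peptide carries that complex to melanocortin-1 receptors on the melanoma cells. Excess unlabelled peptide occupies those receptors, so the blocked tumours show what accumulates through blood content, leaky vessels and nonspecific binding. The difference between groups is the receptor-dependent part.

The counter only sees technetium, so could breakdown over four hours mislead us? For that, the products would have to reach the tumour in a way that unlabelled peptide blocks. Free pertechnetate, label transferred to plasma proteins and fragments lacking the binding sequence don't recognise the receptor. They should contribute about equally in both groups, so they are already within the 2% you subtract.

Timing helps too. A peptide this small largely leaves the blood within roughly an hour, so most tumour delivery happens early, and the lactam ring protects the binding sequence from proteases during that time. If it is degraded after binding and internalisation, the retained label still records receptor-mediated uptake. A fivefold drop on blocking is not something loose technetium would produce, so I'm comfortable with the subtraction.

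As for the dose, 20 MBq out of 1295 MBq is about 0.15 μg of peptide if injected promptly, or roughly 0.1 nmol per mouse, which is a reasonable tracer amount.

I'd report receptor-specific uptake of 8% of injected dose per gram at 4 h, which is 80% of total tumour uptake. Give the decay-corrected total and blocked values, 10% and 2%, alongside it, with their standard deviations, five mice per group, and a confidence interval for the difference.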